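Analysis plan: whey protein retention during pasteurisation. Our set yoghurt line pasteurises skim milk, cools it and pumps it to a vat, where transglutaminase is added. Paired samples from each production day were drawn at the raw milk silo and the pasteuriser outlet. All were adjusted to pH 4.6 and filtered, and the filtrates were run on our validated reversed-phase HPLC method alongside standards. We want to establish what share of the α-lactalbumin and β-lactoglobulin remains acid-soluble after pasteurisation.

A peak area measures one protein only as long as nothing else elutes with it. In milk that has reacted with transglutaminase, that condition can fail: whey peaks may grow while the monomers decline, probably because cross-linked products run beneath them. Such samples need confirmation by a different separation, such as SDS-PAGE.

Both of our sampling points lie upstream of the vat. Neither sample has met the enzyme, so its products are absent and the validated method will be used as it stands.

1. Convert each peak area to concentration with the calibration curve for that protein.
2. Correct for the dilution introduced by acidification.
3. For each day, calculate retention (%) = 100 × outlet concentration ÷ silo concentration.
4. Report the mean and confidence interval across days, separately for the two proteins.

The usual blanks, check standards and duplicate injections will govern acceptance of each run. A decrease beyond repeatability will be read as heat denaturation, and an unchanged concentration as retention within the precision of the assay. No confirmatory gels are planned.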